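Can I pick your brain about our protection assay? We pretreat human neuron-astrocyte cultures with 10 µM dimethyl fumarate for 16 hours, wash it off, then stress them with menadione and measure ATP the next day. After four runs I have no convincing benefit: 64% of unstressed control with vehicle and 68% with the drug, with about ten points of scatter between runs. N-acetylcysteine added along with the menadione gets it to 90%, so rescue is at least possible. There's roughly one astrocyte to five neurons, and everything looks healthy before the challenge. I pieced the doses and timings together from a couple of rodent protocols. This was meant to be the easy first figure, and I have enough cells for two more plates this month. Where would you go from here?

I'd spend one plate checking that DMF activates Nrf2 in these cells before trying protection again. NAC can react directly with menadione, so its rescue doesn't show that Nrf2 could protect. My suspects, in order, are these:

- Induction is too weak or fades after washout. DMF at 10 µM is modest, so try more and replenish it.
- Astrocyte support is insufficient. They supply most of the response, and washing removes their secreted glutathione. Try one per two neurons, or return their medium.
- Nrf2 is already high. Suspect this first if you use Advanced DMEM/F12, which can activate it in human astrocytes, leaving DMF little to add.
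- The assay hides protection. ATP mixes both cell types, so count surviving neurons too.

On plate one, compare vehicle, 10, 20 and 40 µM DMF, and 3 µM sulforaphane for 24 hours. Measure NQO1, glutathione and viability, and use spare wells to titrate menadione. If you use Advanced DMEM/F12, include astrocytes alone in your medium, their maintenance medium and Neurobasal/B-27, with and without 40 µM DMF. If only sulforaphane works, make fresh DMF stock or switch activator. If neither works, increase the astrocytes, unless your medium raises baseline NQO1. In that case try Neurobasal/B-27, confirming neuronal health and induction in co-culture. If both work, focus on washout and the challenge.

On plate two, test the best treatment with and without washout, at two menadione doses leaving about 40 to 60% viability. Use six wells each and drug-only controls, since fresh DMF transiently depletes glutathione. Compare within the plate, and check your four existing runs as paired differences too.

If induction is clear but protection isn't, make induction your first figure and try hydrogen peroxide next month.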